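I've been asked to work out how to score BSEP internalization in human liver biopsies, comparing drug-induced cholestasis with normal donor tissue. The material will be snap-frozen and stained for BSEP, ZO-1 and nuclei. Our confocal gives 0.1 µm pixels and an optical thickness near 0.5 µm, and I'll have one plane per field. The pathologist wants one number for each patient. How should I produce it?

I'll be looking at a sliver of a tube that is only partly filled by its lining. In any such sliver, weak signal might mean that the lining has lost its label, or simply that no lining lies there.

My instinct would be to measure the middle of the canaliculus, but that could be microvilli in one profile and bile space in the next. This is probably what blunts central measures in rats. If human tissue behaves likewise, patients and donors would look too much alike.

So I'll skip the middle and anchor the measurement on the junctions. I'll choose perpendicular profiles without viewing BSEP, requiring two distinct ZO-1 peaks with heights within 15%. The numerator will be BSEP in 0.5 µm windows on both peaks. The denominator will be the neighbouring 0.5 µm plus a deeper 1 µm of cytoplasm on each side. Since these dimensions come from rats, I'll use long trial profiles to find the cytoplasmic plateau, and check that donors agree and that tissue with known retrieval scores lower. If so, each patient's number will be the mean junction-to-cytoplasm ratio.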